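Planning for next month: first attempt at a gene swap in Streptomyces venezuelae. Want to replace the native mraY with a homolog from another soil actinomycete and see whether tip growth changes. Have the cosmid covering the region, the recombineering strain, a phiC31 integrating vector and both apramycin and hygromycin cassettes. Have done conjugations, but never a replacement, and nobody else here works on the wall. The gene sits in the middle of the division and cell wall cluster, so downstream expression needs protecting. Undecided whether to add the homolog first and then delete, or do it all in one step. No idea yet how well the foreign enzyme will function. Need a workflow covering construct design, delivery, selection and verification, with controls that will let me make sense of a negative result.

Add the homolog first, then delete. Since mraY should be essential, a failed one-step swap would tell you little. Allow two to three months.

1. Clone the homolog into the phiC31 vector with hygromycin selection, using ermE* or the native cluster promoter and a good ribosome binding site. Make matching native mraY and empty vector controls. Check that the backbone doesn't also confer apramycin resistance.
2. Recombineer the cosmid, replacing mraY in frame with the apramycin oriT cassette. Keep about 30 bp at the start and 60 bp at the end to preserve overlaps and the murD ribosome binding site.
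3. Protect downstream expression by going unmarked, since the cassette can be polar. Excise it with FLP if it has FRT sites, leaving an in-frame scar, then recombineer apramycin resistance and oriT into the cosmid backbone. Sequence the result.
4. Conjugate the three integrating plasmids from ET12567/pUZ8002 on SFM with 10 mM magnesium chloride. Select with 50 µg/mL hygromycin and 25 µg/mL nalidixic acid, keeping salt low for hygromycin.
5. Conjugate the deletion cosmid into each strain, selecting single crossovers with 50 µg/mL apramycin. Sporulate twice on MYM without apramycin, then screen a few hundred colonies for sensitivity.
6. Test 20 to 50 sensitive colonies per strain by flanking PCR, since many will be wild type. Sequence the junction, confirm native mraY is absent from the homolog strain, and check murD and ftsW by RT-qPCR.

Deletions with the native copy but none with empty vector validate the system. If only the homolog fails, check expression, ideally with a tagged version, and try a stronger promoter. Before concluding that it cannot substitute, repeat the second crossover and screening on LPMA, a soft agar with 20% sucrose, moving confirmed mutants promptly to MYM. A wall mutant relying on a substitute enzyme can be unrecoverable on MYM yet grow there once established. That applies to murG in Kitasatospora viridifaciens and may not hold for mraY, so run MYM alongside. If the native copy also fails, suspect expression or polarity. An inducible native copy is your fallback, letting you watch depletion with the homolog present.

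Compare tip extension, branching and fluorescent D-amino acid labeling in three independent isolates against the native-complemented deletion, which controls for relocating the gene.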